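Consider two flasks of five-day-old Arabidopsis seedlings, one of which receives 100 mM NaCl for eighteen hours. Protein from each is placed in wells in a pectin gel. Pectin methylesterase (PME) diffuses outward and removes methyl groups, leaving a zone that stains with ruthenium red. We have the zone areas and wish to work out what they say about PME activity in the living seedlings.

A zone reflects both how much enzyme was loaded and how fast it works among the gel's ions. As a simple model, write activity as A = E × f(s), where E is enzyme amount and f(s) is activity per unit enzyme in ionic environment s.

The ratio we want is:

[E(treated)/E(control)] × [f(salted wall)/f(control wall)].

On a shared gel, the second factor becomes f(gel)/f(gel) = 1. Salt appears to act through precisely that factor, leaving E about constant, so the zones match.

To recover the salt dependence, we must cancel E instead. Divide one extract equally between gels with and without 100 mM added NaCl, giving an activity ratio of f(salted gel)/f(base gel). Extract with 500 mM KCl so that no NaCl enters the denominator, and repeat with at least three independent extracts. Larger zones mean more activity, though not proportionally more.

A gel is not a wall, so we also need the reaction's product in the plant. Blot equal amounts of wall sugar and probe with 2F4 for de-esterified pectin. An increase with salt, reduced by co-treatment with a PME inhibitor, supports the inference of activation in living seedlings.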